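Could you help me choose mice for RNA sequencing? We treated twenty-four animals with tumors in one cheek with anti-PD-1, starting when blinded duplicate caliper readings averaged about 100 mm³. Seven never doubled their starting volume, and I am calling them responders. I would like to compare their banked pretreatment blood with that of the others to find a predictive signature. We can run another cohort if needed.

Hold the sequencing, because your responders may have had almost no tumor to begin with. Calipers include cheek muscle, which can account for nearly all of a 100 mm³ reading despite blinding and duplication. Your signature could simply track poor engraftment.

In the new cohort, obtain CT baselines by automated subtraction of the mirrored healthy side. Enroll tumors well above the detection floor and rescan error, randomize within volume blocks, and define response between scans. Failing that, randomize to antibody or control on a fixed day and compare later absolute volumes, abandoning labels based on doubling.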